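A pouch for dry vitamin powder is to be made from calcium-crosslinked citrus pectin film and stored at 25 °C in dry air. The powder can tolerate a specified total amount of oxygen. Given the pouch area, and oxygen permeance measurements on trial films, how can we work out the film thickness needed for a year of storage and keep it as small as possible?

Crosslink with calcium propionate or acetate, replacing chloride mole for mole, before sizing the film. Oxygen entering over time t equals PAΔpt/L, where P is permeance times thickness, A is area, Δp is the oxygen pressure difference and L is thickness. An oxygen allowance M therefore requires L = PAΔpt/M. Both salts lower dry P relative to chloride, so the required thickness falls proportionally. Labs report differing results, so measure P on four independent dry films per salt, including chloride. If the reduction exceeds their scatter, size the pouch using the new salt's P.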